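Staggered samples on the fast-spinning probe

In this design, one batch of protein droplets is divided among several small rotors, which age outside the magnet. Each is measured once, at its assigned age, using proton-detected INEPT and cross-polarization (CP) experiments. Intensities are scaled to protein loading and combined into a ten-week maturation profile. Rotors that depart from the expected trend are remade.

1. Assign rotors to the first hours, because solid can form that early.
2. Judge INEPT and CP against separate curves. Never reject an older rotor merely for stronger, sharper INEPT peaks. These can accompany accumulated solid, probably because the residual liquid protein tumbles faster and retains more signal.
3. Reserve rotors for weeks beyond the CP plateau, since INEPT may keep gaining.
4. Confirm any rise using areas, linewidths and transverse relaxation times from duplicate rotors. Laboratories report differing outcomes, so your protein may behave otherwise.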